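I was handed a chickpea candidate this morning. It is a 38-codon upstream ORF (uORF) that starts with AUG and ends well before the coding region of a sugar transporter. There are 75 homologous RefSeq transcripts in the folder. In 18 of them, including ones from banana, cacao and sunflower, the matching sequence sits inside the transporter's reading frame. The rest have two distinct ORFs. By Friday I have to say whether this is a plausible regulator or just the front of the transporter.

Banana and cacao make rejection tempting, but real regulators also produce fused splice variants. The established uORF of S-adenosylmethionine decarboxylase looks fused in up to roughly a quarter of transcripts across flowering plants. I need a proportion to compare with that.

First I'll verify the hits: tBLASTx with the uORF at E-values up to 2000, plus a main ORF match below 0.1, in frame within the largest ORF. Any uORF match inside that ORF counts as fused, whatever its frame.

If the counts hold, fused / (fused + separate) is 18/75, or 0.24, from well over the required ten transcripts. The plant cutoff of 0.3 keeps known regulators, and it keeps mine. Support near that boundary rests on one family, so I'll write "unresolved, worth testing."

Next I'll check for peptide conservation in three or more orders and median Ka/Ks below 0.5, using one sequence per order. Either explanation could pass those checks. I'll therefore propose comparing native and uORF-frameshifted reporters, with start and stop preserved. Higher normalized activity per mRNA in the mutant would support repression.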